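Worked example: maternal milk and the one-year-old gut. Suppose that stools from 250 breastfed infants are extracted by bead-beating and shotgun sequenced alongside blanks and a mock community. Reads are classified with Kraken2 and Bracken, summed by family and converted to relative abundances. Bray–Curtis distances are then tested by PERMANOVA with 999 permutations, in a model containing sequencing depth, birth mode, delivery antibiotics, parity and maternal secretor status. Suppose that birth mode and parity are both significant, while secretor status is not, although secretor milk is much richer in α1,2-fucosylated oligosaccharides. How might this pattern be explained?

Caesarean birth can delay colonization by Bacteroidaceae for many months, and older siblings continually supply new microbes, so both can shift whole families. Fucosylated oligosaccharides act more narrowly, favouring particular species and strains, especially of Bifidobacterium. If one replaces another, the family total may barely move. By twelve months, solid food also supplies much of the fermentable carbohydrate, and non-secretor milk still provides plenty of other oligosaccharides. A nonsignificant test therefore leaves room for a small, earlier or strain-level effect. The likeliest explanation is that, at one year, family composition reflects which microbes reached the infant and what the infant now eats more than it reflects milk fucosylation.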